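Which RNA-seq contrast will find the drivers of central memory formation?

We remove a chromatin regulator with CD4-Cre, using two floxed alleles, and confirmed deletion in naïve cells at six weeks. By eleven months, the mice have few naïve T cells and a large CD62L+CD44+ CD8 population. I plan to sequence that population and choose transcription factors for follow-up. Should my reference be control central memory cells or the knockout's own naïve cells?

Genotype that population before paying for either contrast. When mutants dwindle, rare cells that escaped deletion can expand and acquire exactly this phenotype. Your candidate list could then describe normal cells responding to lymphopenia. Deletion in young naïve cells does not exclude this.

Sort naïve, CD62L−CD44+ and CD62L+CD44+ cells from young and eleven-month-old mice. Include CD4 cells as well as CD8 cells, since either can be replaced, and run genomic PCR distinguishing floxed from deleted alleles.

If you see both bands, quantify the floxed exon as r = 2^(−ΔΔCt), relative to an unaffected locus and Cre-negative floxed cells. The fraction of cells with an intact copy lies between r and min(2r, 1). For example, r = 0.4 would mean 40 to 80%.

If the population is fully deleted, compare it with the same subset from age-matched controls. If it retains the gene, it shows that mutants failed to persist or compete, and cannot reveal how gene loss drives memory. In that case, sequence young naïve cells with verified deletion against naïve controls, and study memory by inducible deletion after priming.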